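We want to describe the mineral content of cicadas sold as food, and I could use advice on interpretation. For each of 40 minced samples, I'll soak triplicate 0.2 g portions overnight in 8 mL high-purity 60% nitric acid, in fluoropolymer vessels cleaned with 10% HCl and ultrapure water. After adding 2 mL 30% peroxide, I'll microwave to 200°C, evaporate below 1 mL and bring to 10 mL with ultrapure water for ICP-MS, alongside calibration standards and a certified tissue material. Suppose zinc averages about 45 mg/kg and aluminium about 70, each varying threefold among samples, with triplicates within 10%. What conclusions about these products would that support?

A zinc atom in a cicada starts mostly bound to protein or cuticle. Overnight, nitric acid begins releasing it, and peroxide and heating to 200°C destroy the remaining organic matrix. It stays behind as a nonvolatile salt during evaporation, and stopping short of dryness leaves enough acid to keep it dissolved after dilution. Its original chemical form is lost, but it reaches the plasma and is counted.

An aluminium atom may have a different history. Nymphs live underground, so it may arrive in clinging soil, or later from processing equipment, without ever entering tissue. It still belongs to the food as sold. If it sits inside a resistant silicate grain, however, it can survive digestion without hydrofluoric acid and settle out. A certified tissue may not reveal that loss, so the result is best called acid-recoverable aluminium.

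Either metal could also join the sample from reagents or vessels. Each portion contains about 9 μg of zinc and 14 μg of aluminium, giving 0.9 and 1.4 mg/L in solution. Contamination would have to reach micrograms per vessel to alter the picture, whereas clean fluoropolymer and high-purity acid should contribute roughly a tenth of a microgram or less. Sporadic contamination would spoil the triplicates, and a constant background would not create threefold differences. A digestion blank would document this, but is unlikely to change the result.

Provided the certified material is recovered acceptably, the data would support reporting that these products average about 45 mg/kg zinc and 70 mg/kg acid-recoverable aluminium, with real variation among samples. State whether the weights are dry or as sold. On that same basis, 100 g supplies about 4.5 mg of zinc, a useful dietary amount, and 7 mg of aluminium. The measurements alone would not establish the metals' origin, their absorption or a health risk.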